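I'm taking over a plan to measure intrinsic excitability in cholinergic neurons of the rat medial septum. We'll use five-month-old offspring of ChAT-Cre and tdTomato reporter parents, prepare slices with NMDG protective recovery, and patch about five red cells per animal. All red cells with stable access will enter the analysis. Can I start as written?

Slice health at this age would be most people's concern, but the protective recovery is there to handle it. What bothers me is admitting cells on a signal that never expires. A short spell of recombinase activity in early life colors a neuron for good, whatever transmitter it ends up using. Any such septal cells would enter my averages as cholinergic, and fast-firing neighbors would exaggerate excitability.

Mouse basal forebrain offers some reassurance, since ChAT-Cre crosses there are generally as specific as adult virus. Yet Vgat-IRES-Cre crosses can label most cholinergic cells, making virus preferable for that driver, and even ChAT results vary by lab and animal. I can't assume either outcome in rats.

First, then, I'll stain five-month-old septum for ChAT and divide double-labeled cells by all red cells, aiming for at least 95%. If it passes, I'll proceed, excluding animals with obvious off-target expression. Otherwise I'll pilot Cre-dependent AAV in reporter-free adults, starting from the mouse recipe of about 30 nl and four weeks before recording, and hold it to the same standard.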